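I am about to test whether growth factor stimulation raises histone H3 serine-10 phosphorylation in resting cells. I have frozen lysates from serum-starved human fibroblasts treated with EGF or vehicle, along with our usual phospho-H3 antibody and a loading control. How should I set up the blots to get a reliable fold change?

Make an H3K9me2S10ph antibody your main probe, and run your usual one in parallel. The detectable EGF increase in such cells lies on tails dimethylated at lysine 9, so an antibody blocked by that modification, as many are, can miss it completely. Confirm on unmodified, K9me2, S10ph and K9me2S10ph peptide spots that the new probe binds only its target. For each antibody separately, divide loading-normalized signals by their vehicle average. Experience varies between labs, so see which form responds in your samples before drawing a conclusion.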